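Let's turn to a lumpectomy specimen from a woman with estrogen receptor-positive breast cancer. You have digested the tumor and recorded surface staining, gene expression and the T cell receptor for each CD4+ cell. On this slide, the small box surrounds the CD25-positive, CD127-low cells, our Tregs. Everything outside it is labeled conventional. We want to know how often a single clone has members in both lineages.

Before counting, look at the corner positive for both markers. In breast tumors, those cells can resemble activated Tregs even with CD127 on their surface, and they can share many Treg clones. Call them conventional, and you may manufacture overlap between lineages.

So give them their own box, leaving CD25-negative cells as conventional. The evidence is still slim, so compare FOXP3, CCR8, LAYN and CTLA4 across all three boxes in this tumor. Then calculate overlap for each pair. You will see how much sharing actually reaches the conventional cells.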